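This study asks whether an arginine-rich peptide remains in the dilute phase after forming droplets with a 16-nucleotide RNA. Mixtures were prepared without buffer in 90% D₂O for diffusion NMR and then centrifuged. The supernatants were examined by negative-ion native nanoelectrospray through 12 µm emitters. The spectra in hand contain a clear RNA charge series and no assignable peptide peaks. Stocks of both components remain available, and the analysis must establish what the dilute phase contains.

We will first spray matched H₂O preparations, because D₂O itself can erase peptide anions while sparing RNA, probably through sodium adduction. Concentrations and emitter size will stay constant, with both polarities recorded in replicate.

For each component, we will divide the strongest peak's signal-to-noise in H₂O by that in D₂O. A much larger peptide ratio in negative mode, with more sodium adducts, will indicate suppression. We will then seek partial recovery with 1 µm emitters, ammonium acetate or in-source activation. Quantitative NMR will supply the composition, since peptide can mask RNA in H₂O.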